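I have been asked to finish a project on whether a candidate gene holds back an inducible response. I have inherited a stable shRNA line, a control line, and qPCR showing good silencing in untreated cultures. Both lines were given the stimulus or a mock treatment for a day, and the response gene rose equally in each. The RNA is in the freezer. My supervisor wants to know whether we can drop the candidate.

First I need to know whether the gene was still silenced at harvest. A stimulus can restore a silenced transcript without changing it in controls, erasing the difference we meant to test. Evidence for this is limited, but checking is cheap.

I will assay the target in all four groups, take ΔCq as target minus reference, and calculate the fraction remaining, R = 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated cells. If stimulation pushes R toward 1, our negative result is inconclusive, and I will retest with a knockout before dropping anything.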